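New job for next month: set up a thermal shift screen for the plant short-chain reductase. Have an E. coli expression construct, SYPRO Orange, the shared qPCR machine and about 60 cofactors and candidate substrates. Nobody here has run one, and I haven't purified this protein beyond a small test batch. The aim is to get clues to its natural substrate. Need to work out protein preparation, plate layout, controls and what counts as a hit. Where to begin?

Begin with a protein prep and a pilot plate, then screen cofactors before substrates, because many short-chain reductases bind substrate well only after the cofactor.

Check that the construct lacks any transit peptide or membrane anchor. Grow 1 to 2 L, induce overnight at 18 °C with 0.2 mM IPTG, and purify by nickel (if His-tagged) and gel filtration into 20 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP. Avoid detergent, which lights up the dye. A plate takes about 0.3 mg, so freeze 5 mg in single-use aliquots. An A260/A280 well above 0.6 suggests carried-over cofactor or nucleic acid.

For the pilot, try 2, 5 and 10 µM protein with 2.5×, 5× and 10× dye in 20 µL. Seal, spin and ramp from 25 to 95 °C at 1 °C per minute. Check that the machine can excite near 470 nm and read near 570 nm, or try the ROX channel, with passive reference correction off. You want one clear transition with replicates within 0.5 °C. High starting fluorescence calls for a buffer screen or nanoDSF.

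Next test NAD+, NADH, NADP+ and NADPH at 1 mM. Screen candidates at 0.5 to 1 mM, with pH-adjusted stocks and DMSO fixed at 2%, both alone and with the oxidised form of the preferred cofactor, which avoids reducing your substrates. One plate per condition holds 60 compounds, 12 scattered solvent references, and cofactor-positive and no-protein controls. Run each twice, plus a plate of compounds and dye without protein.

Call a hit a reproducible rise over the matching reference of at least 2 °C and three standard deviations, then confirm it by dose response. Look for shared chemical features, since the biggest shift may be an inhibitor and true substrates can give none. Finally, test hits and their relatives for NAD(P)H consumption at 340 nm and confirm products by LC-MS. That assay is cheap enough to run on all your candidates.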